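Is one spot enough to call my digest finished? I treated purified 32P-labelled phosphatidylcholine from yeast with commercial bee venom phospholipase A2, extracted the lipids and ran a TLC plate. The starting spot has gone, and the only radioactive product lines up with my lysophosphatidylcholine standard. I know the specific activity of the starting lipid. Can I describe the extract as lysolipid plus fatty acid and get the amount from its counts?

Yes, you can. A lone radioactive spot can mislead when this enzyme is used on phosphatidic acid. The product in that case, lysophosphatidic acid, has an exposed phosphate monoester, and some bee venom preparations appear to contain a phosphatase that removes it. The label goes into the water and leaves monoglyceride undetected in the extract.

Your substrate is phosphatidylcholine. In both it and its lyso product, the phosphate is a diester capped by choline, so a phosphatase that hydrolyses monoesters has nothing to act on. That concern gives you no reason to add a search for monoglyceride.

Go ahead with the ordinary calculation. Count a measured aliquot, scale up to the whole extract, and divide by the starting specific activity, corrected for decay to the day of counting. Each product molecule retains one phosphorus, so this gives the moles of lysophosphatidylcholine recovered. Use that figure on the tube, since some lysolipid is normally lost during extraction, and describe the contents as lysophosphatidylcholine plus fatty acid.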